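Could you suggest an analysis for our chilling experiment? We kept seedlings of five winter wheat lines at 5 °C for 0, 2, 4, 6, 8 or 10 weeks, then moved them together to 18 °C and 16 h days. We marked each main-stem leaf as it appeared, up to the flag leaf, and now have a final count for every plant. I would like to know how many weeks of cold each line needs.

You can read the answer from your leaf counts. They would be unsafe in timothy, where cold can greatly advance heading while leaf number barely moves, and where shoots that never flower may still have few leaves. Your plants are winter wheat, counted to the flag leaf. In that crop, chilling makes the apex switch to forming an ear after fewer leaves, so the standard analysis applies.

1. Calculate the mean final leaf number and its standard error for each line at each duration.
2. Plot those means against weeks of cold, with one curve per line.
3. Take the shortest duration beyond which the count stops falling as the saturation point. Your spacing locates it to within about two weeks.
4. Subtract the plateau count from the unchilled count to express the size of the response.

If a curve is still falling between 8 and 10 weeks, report that saturation was not demonstrated within the range tested. Give the growing temperature and the 16 h day length alongside your estimates.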